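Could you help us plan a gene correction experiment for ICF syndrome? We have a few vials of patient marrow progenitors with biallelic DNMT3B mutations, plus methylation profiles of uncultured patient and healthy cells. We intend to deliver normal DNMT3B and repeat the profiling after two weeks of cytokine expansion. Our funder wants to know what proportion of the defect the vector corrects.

Spend your first vial on two weeks with empty vector alone. Your cells still have DNMT3A, and hypomethylated mouse marrow with even partial DNMT3A activity recovers some methylation during expansion, apparently through continued high expression. Marrow lacking DNMT3A scarcely changes. Those findings are preliminary, and patient cells may differ.

Size the main experiment on the deficit remaining after that pilot. If half remains, allow about four times the replicates. Keep a parallel control and give your funder (corrected − control)/(healthy − control), since comparison with uncultured cells would count spontaneous recovery as therapeutic benefit.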